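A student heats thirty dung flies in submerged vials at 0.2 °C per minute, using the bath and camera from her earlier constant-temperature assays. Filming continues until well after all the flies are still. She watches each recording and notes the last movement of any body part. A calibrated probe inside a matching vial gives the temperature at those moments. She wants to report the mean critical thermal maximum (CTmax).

**Question 1. When is last movement on a water-bath ramp liable to overstate CTmax?**

The risk arises when software chooses the last signal above a noise threshold, particularly a threshold borrowed from static assays. A bubble or flicker after coma can then count as movement and delay the endpoint. This can happen even if the same software scores static knockdown too early.

**Question 2. Does that concern apply to these dung flies?**

It does not, because the student identified every endpoint by watching the animal. She can distinguish a moving leg from a passing bubble, and no activity threshold entered her measurements. Reusing the bath and camera carries over no noise calibration. Her scores are the kind of manual reference against which software would be checked.

**Question 3. How should she obtain and report the result?**

She should take the probe temperature at each fly's last movement as its CTmax, then calculate the mean and its confidence interval as usual. She should state the sample size, starting temperature, ramp rate and endpoint definition. No adjustment or warning about false detections is needed.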